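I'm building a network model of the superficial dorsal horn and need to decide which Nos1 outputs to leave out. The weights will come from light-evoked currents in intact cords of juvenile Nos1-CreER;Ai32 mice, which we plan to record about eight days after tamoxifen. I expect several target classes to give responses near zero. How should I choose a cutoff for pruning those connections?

Change the recording date before choosing a cutoff. So soon after tamoxifen, modest light can leave these neurons below spike threshold, and your model would lose real connections. Allow about three weeks, when photocurrents are far larger. Then verify firing in labelled cells with your own preparation and light, using ten 5 ms pulses per rate at 0.1, 2 and 10 Hz. Collect weights at 0.1 Hz, and afterwards confirm direct links with tetrodotoxin plus 4-aminopyridine. Prune only those connections that remain indistinguishable from baseline noise when the Nos1 cells reliably fire.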